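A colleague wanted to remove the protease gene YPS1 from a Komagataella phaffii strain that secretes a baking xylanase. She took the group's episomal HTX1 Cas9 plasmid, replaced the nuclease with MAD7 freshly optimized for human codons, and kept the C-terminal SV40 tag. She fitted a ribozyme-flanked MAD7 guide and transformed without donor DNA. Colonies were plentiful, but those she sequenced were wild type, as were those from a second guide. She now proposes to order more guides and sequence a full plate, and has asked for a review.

The SV40 tag carried over from Cas9 is the first thing to question. In K. phaffii, human-codon MAD7 with this nuclear localization signal usually yields almost no mutants, so her wild-type colonies say little about the guides. She should rebuild before screening further.

1. Replace SV40 with the signal from the host protein Set7. The order is full-length MAD7 without its stop codon, the Set7 signal in frame, and then a stop. Do not keep both signals, because the benefit of stacking is unknown.
2. Choose the coding sequence along with the signal. With Set7, one human optimization may edit most colonies and another only a minority, so her fresh version is an unknown. Copy one validated with Set7 exactly and forbid reoptimization. Otherwise, compare several or use the developer's E. coli-optimized gene. Yeast codons are no safe shortcut, since they can give fewer transformants and no editing with Set7.
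3. Use the guide scaffold that the developer designates for E. coli. This makes a smaller difference.
4. Pilot against GUT1. Count transformants beside an empty vector, score 40–70 random colonies for poor glycerol growth, and sequence several. Low editing should send her back to the signal and coding sequence as well as the guide. Scarce transformants suggest toxicity, although the mechanism is unproven.
5. Return to YPS1 with several guides and estimate the edited fraction p for each. The chance of at least one mutant in n colonies is 1 − (1 − p)^n, so p = 0.2 requires fourteen colonies for 95% confidence.

These preferences rest on limited evidence from one vector system, and Set7 does not suit every coding sequence, which is why the pilot matters. Even a good MAD7 construct fails at many targets. If licensing and target sites allow, Cas9 remains the more dependable choice.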